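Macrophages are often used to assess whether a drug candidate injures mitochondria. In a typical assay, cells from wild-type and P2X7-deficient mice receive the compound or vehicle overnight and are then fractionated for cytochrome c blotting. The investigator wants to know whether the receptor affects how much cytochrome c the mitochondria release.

Compare mitochondrial depletion, because cells that shed vesicles may export released cytochrome c. Unequal export can shrink or reverse a cytosolic difference. For each genotype, calculate 100 × (1 − m_drug/m_vehicle), where m is mitochondrial cytochrome c divided by a stable marker such as COX IV.

P2X7-dependent export rests on limited evidence from microglia, so test it in macrophages even when LDH leakage is low. Pellet vesicles from cell-cleared medium at 10,000 × g, and check whether cytosolic and vesicular gains in cytochrome c account for the depletion.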